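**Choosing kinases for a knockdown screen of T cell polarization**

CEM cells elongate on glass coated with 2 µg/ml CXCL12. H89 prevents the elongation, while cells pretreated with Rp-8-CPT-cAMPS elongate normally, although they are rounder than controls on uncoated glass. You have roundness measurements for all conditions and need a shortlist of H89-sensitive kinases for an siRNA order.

**Likely problem.** Dropping PKA from the shortlist could exclude the kinase you want. H89 competes with ATP, but the Rp compound competes with cAMP and can be overwhelmed when cAMP rises. Rounding at rest suggests that it gets into the cells. Although CXCL12 signals through Gi, it quickly raises cAMP in CEM cells, partly through calcium.

**Before ordering**

1. Most importantly, repeat with coatings of 2, 1 and 0.5 µg/ml, holding the antagonist at 200 µM for 30 minutes. Use a reduced dose that still clearly elongates vehicle controls.
2. At five minutes, calculate roundness as 4 × area/(π × major axis²). Subtract each treatment's own unstimulated value.
3. Test cell-permeant Ht31 (20 µM, one hour) against its inactive control at the full dose. It disrupts PKA anchoring without competing with cAMP.
4. Image a PKA biosensor every ten seconds after adding soluble CXCL12.

**Decision.** Prioritize PKA if the antagonist works on weaker coatings, Ht31 agrees and activation precedes elongation. Prioritize other kinases if elongation survives verified PKA suppression. Competition remains an inferred explanation, so check whether the biosensor escapes inhibition under strong stimulation.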